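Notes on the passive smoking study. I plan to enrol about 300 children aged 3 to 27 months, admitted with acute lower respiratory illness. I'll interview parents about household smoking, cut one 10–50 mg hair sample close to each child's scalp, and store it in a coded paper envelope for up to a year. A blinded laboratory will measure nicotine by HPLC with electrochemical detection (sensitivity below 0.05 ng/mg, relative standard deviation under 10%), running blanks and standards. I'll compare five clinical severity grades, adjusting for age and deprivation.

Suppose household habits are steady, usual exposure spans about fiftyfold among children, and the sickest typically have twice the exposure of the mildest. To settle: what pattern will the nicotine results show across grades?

My first question is whether one hair sample can represent a child's usual exposure. Hair grows roughly a centimetre a month, somewhat variably in infants, so it accumulates nicotine over weeks to months. With steady household habits, daily fluctuations should largely average out, although growth rate, pigmentation and washing will add scatter.

How much scatter would hide the association? If the fiftyfold span covers most children, the standard deviation of exposure is roughly 1 on the natural log scale, while a doubling is about 0.7. With around 60 children in each extreme grade, the standard error of their difference would be about 0.18. Even a generous sampling error of 0.5 log units would raise that only to about 0.20, and assay imprecision below 10% adds almost nothing. Random error would swap the ranks of similar children without shrinking the expected ratio between grades. To obscure that ratio, repeat samples would need to differ severalfold routinely, which seems unlikely for hair under steady exposure.

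I also wonder whether admission or storage could distort the readings. A few days away from household smoke would greatly lower urinary cotinine, but hair above the scalp was formed earlier. Nicotine in hair keeps well in dry envelopes stored away from smoke, and any modest loss should be unrelated to severity. Neither seems able to erase a twofold difference.

I therefore expect hair nicotine to rise with severity, with the geometric mean or median in the sickest children about twice that in the mildest. The middle grades will probably fall between them, although neighbouring grades may be indistinguishable or out of order. Individual values will be right-skewed and overlap widely. A trend test on log nicotine, adjusted for age and deprivation, should detect the association unless very few children fall in the extreme grades. One sample per child is adequate.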